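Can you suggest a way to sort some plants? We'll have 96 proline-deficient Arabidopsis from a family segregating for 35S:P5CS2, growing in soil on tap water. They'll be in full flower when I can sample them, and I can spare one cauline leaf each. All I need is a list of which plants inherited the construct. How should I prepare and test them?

Sampling that late raises the question of whether the thing you're detecting will still be there. A gene's activity can vanish with age, so tests of activity can miss true carriers. This construct can indeed go silent around flowering, which is why pollen rescue experiments use 100 mM NaCl twice weekly to bring floral proline back.

Your plants may well go silent too, but you are asking only about inheritance. A silent transgene remains in the genome and amplifies by PCR, so a DNA test gives the same list either way.

Keep them on tap water. Extract DNA from each leaf and amplify across the junction between 35S and P5CS2, with a native gene as an extraction control, plus known carrier, untransformed and no-template reactions.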